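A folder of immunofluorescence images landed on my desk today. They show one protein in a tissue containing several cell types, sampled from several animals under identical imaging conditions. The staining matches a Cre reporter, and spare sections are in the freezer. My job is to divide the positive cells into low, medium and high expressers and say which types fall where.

Cutting the intensities into thirds would be quick, but what supports the order? The reporter match tells me which cells are positive. Reporter brightness adds nothing, since a separate promoter drives it after recombination. If the epitope is less accessible in one type, those cells could look weak with this antibody and strong with another. Percentiles, normalization and extra animals would all preserve the mistake. The evidence for such reversals is limited and their cause is unsettled, but I can test my ranking directly.

First, I'll stain spare sections from several animals with both our antibody and one raised in a different species, ideally to a different epitope. Each needs titrating. Sections given one antibody alone will reveal competition, and exchanging the dyes will reveal channel effects.

Next, I'll segment on an unrelated marker so that neither stain decides which cells I measure. Each cell gets two mean intensities, A and B, with background removed.

For clearly labeled cells, I'll take medians within the field and work out d = log2(A/median A) − log2(B/median B). Plots against cell size and type should be flat if the reagents agree. Types sitting one unit apart indicate a twofold disagreement. My confidence intervals must treat animals as the replicates, and I won't rely on pooled correlation, which can bury a rare type.

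Then comes the deciding step. I'll assign low, medium and high once per antibody, tabulate one assignment against the other, and redo the comparison of types. I'll keep effects that run the same way and are much larger than the disagreement, without claiming a linear scale.

Any conflict needs outside evidence, such as endogenous tagging or mass spectrometry on sorted cells. Averaging or trusting the stronger stain settles nothing. Until then, I'll describe those cells as less intensely labeled, identify the reagent and note that detection may explain it.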